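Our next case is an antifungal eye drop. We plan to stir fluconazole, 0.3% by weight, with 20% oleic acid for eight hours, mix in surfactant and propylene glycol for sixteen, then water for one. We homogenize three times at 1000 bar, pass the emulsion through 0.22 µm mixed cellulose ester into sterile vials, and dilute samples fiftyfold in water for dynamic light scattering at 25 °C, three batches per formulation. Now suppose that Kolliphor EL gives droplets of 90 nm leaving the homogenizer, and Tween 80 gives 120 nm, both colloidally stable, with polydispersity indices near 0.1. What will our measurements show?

The droplets leave the homogenizer at 90 or 120 nm and face two further steps, filtration and dilution, before their size is read.

The filter could retain large droplets, or break or merge them. A polydispersity index of 0.1 implies a distribution width of roughly 30%, or about 30 nm for Kolliphor EL and 40 nm for Tween 80. Almost none of the first population, and only a few percent of the second by scattering intensity, should exceed the nominal 220 nm pore size. Losing that tail would lower the Tween mean by a few nanometres, whereas erasing a 30 nm gap would require removing much of the population. Liquid droplets can also deform through pores, and their surfactant coating opposes merging. Adsorption to the membrane should take little from an emulsion containing 20% oil.

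Dilution lets propylene glycol, some surfactant and much of the fluconazole move into the water. The drug amounts to only 1.5% of the oil mass, so even its complete departure would reduce diameter by roughly 0.5%. Oleic acid remains at about 0.4%, far above its solubility in unbuffered water, so the cores persist. At usual formulation levels, both surfactants also remain above their critical micelle concentrations and keep the droplets coated.

In the cuvette, the diluted medium has nearly the viscosity of water, and any free micelles scatter very little beside the droplets. Residual turbidity could lower apparent sizes through multiple scattering, but this should be modest at these sizes, particularly with backscatter detection, and one further dilution would check it.

The measurements should therefore show about 90 nm for Kolliphor EL and about 120 nm, perhaps slightly less, for Tween 80, with polydispersity indices still near 0.1. The smaller size with Kolliphor EL will be preserved and will reflect what the homogenizer produced.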